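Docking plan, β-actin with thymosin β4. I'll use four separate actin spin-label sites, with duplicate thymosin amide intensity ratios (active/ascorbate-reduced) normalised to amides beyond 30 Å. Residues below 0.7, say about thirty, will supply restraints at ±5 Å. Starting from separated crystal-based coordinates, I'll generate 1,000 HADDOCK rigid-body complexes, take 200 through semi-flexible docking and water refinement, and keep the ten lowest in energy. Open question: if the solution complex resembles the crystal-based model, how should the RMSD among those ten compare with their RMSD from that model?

Let's put the information beside the unknowns. We have about thirty restraints from four sites, and initially only six rigid-body degrees of freedom. Each restraint is loose, at ±5 Å, but thymosin stretches over roughly 50 Å, so reversing it or moving it to another face would violate many at once. A thousand trials should be ample to find the right region.

Could the 0.7 cutoff decide the result? Relaxation falls with the sixth power of distance, so moving the cutoff from 0.6 to 0.8 shifts its reach only from roughly 20 to 23 Å. That is small beside our 10 Å restraint window. We would gain or lose some marginal restraints while keeping those that locate the peptide. It would matter if a whole label's contribution disappeared and left one end unanchored, but with thirty restraints over four sites we should expect only modest changes.

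Now we ask what makes the final ten agree more closely than ±5 Å. Our separated partners retain their bound shapes, so they already fit one another, and semi-flexible refinement usually moves backbones by only an ångström or two. The restraints find the groove, packing energy settles the fit, and we keep the best 1%. That favours both tight clustering and a return to the starting model, so neither independently demonstrates atomic accuracy in solution. However, we are supposing that this model is about right, so the bias points towards the right answer.

We should therefore expect both RMSDs to be small and of similar order, with the spread among the ten probably somewhat smaller: roughly 1 Å about their mean, against 1–3 Å from the model, because any shared offset adds only to the latter. We should fit on actin, measure the thymosin backbone, and remember that pairwise RMSD runs about 1.4 times the RMSD to the mean. That outcome would support a crystal-like binding arrangement at the resolution of the restraints.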